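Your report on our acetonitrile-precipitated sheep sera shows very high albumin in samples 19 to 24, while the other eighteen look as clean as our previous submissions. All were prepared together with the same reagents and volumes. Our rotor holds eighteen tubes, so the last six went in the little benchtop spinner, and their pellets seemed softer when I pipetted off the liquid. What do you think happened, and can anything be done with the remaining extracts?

The small spinner most likely didn't generate enough force to pack the precipitate, so some was carried over with the liquid. That precipitate is largely albumin, which fits both the soft pellets and the fact that only those six were affected. Many mini spinners reach only about 2,000 g.

The extracts can probably be rescued, provided they are still in the original acetonitrile mixture:

1. Spin all six in your main centrifuge at your usual setting, or about 14,000 to 16,000 g for 10 to 15 minutes. Include two of the good extracts as controls.
2. Look for a pellet or film. Finding one in the six but not in the controls would largely confirm the explanation, although a small amount can be hard to see.
3. Transfer the same volume from each into fresh low-binding tubes, leaving a generous margin of liquid above the pellet.
4. Send us all eight, so we can check that the albumin has fallen and whether the extra handling changed anything else.

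If the extracts have been dried and redissolved, or diluted with water, the albumin may be back in solution and spinning won't remove it. They can be precipitated again at the original acetonitrile ratio, but this risks losing some analyte, so treat the controls the same way. If you have spare serum, preparing those six afresh alongside two good samples is the better choice. It is also the way to go if the extracts have already been digested or the respin doesn't help.

Please hold off using the current results for 19 to 24, because the extra albumin can suppress other signals. This matters especially if they belong to one treatment group, where it could look like a biological effect. The other eighteen results are unaffected.

Next time, spin two rounds of twelve in the main rotor, with the groups mixed between them and the acetonitrile additions staggered to keep the timing equal.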